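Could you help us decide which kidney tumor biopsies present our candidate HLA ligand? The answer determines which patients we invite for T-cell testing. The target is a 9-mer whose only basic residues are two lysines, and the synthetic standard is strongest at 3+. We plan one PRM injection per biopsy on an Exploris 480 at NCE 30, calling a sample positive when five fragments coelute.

Try NCE 16 on the standard first, because 30 risks false negatives. Your ion's charge exceeds its Arg, Lys and His count, so its optimum may be half the default and roughly ten below the 2+ optimum. Requiring five fragments doesn't justify the twenties, since several can already be abundant in the mid-teens. That estimate rests on limited evidence, so sweep 4 to 42 in twos. Maximize the fifth strongest fragment's absolute intensity, ignoring precursor-derived ions and fragments under three residues. Record a reference spectrum there, then run the biopsies.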